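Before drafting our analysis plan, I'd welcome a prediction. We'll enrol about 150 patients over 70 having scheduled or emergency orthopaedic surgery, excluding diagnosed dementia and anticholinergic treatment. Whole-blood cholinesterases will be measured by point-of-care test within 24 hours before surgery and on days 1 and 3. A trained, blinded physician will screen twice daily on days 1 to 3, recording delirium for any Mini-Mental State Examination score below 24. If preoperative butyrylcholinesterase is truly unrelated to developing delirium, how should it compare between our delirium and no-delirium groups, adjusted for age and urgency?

The detail that stands out is that any MMSE score below 24 counts as delirium, with no preoperative score for comparison. The MMSE detects cognitive impairment but cannot tell whether it is acute or fluctuating. Excluding diagnosed dementia leaves the undiagnosed cases, which are common over 70, especially among hip fracture patients. Someone who habitually scores 22 will be labelled delirious without having changed, and such patients could make up a substantial part of your cases.

That would mainly dilute the comparison if their enzyme levels were typical. However, butyrylcholinesterase is made by the liver and falls with poor nutrition, inflammation and frailty, all of which tend to accompany chronic cognitive impairment. Adjusting for age and urgency removes only part of that link, and blinding cannot help because the error lies in the definition.

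I would therefore expect preoperative butyrylcholinesterase to be lower in your "delirium" group, even with no relationship to true delirium. The size of the gap is hard to predict, and it may not reach significance in 150 patients, but it could easily be mistaken for a predictive marker.

Before enrolling, add a preoperative cognitive test and an informant questionnaire such as the IQCODE, which is particularly useful for emergency admissions. Diagnose delirium with the CAM or DSM-5 criteria, requiring an acute change and inattention. Then exclude delirium already present before surgery, and adjust for baseline cognition and frailty.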